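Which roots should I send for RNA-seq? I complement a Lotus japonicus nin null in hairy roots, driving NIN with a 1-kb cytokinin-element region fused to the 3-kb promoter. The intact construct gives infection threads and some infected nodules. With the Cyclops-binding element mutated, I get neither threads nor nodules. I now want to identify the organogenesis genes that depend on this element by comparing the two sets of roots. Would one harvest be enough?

Rebuild both constructs with about 5 kb of the cytokinin-element region before you sequence anything. Take the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream, and keep your 3-kb promoter.

The 1-kb region barely supports nodulation, so expect infected nodules on only about half as many root systems as with 5 kb. Mutating the Cyclops-binding element in that marginal construct eliminates nodules too. With the longer region, the mutation still abolishes root hair infection threads, but nodules form. Your present comparison would therefore label organogenesis genes as dependent on the element when that dependence comes from trimming the enhancer.

Score threads, total nodules and infected nodules separately, each as a fraction of transgenic root systems. Use fluorescent rhizobia and confirm by sectioning, so that uninfected nodules are recognised. Once the intact construct approaches wild type for each process, choose harvests covering early infection and nodule emergence.

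Why the flanks help is unresolved, and even this transgene may overstate a requirement. Edit the native element before calling it indispensable.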